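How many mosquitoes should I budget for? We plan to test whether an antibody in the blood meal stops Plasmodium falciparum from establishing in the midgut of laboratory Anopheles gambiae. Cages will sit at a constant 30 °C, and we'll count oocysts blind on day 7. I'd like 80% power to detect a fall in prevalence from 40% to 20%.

Oocyst counts at that temperature made me pause, because an intermediate stage exaggerates success when further hurdles lie between it and the claim. Above 28 °C, many established infections never reach the salivary glands, and at 30 °C only about one in seven does. A study of infectiousness would have to allow for that.

Your claim, however, concerns establishment in the midgut, and an oocyst is that outcome itself. No further step separates what you count from what you conclude. Use the ordinary two-proportion calculation, which gives a little over 80 dissected mosquitoes per arm at a two-sided 5% level. Add your usual allowance for deaths, repeat across independent feeds, and analyse the oocyst counts as planned.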